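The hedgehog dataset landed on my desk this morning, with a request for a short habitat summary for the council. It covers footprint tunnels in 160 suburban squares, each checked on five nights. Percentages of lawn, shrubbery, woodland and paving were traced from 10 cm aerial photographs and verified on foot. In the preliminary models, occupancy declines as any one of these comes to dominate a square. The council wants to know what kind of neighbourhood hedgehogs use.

Ordinarily I would read these curves as an association with mixed habitat. The weakness of that reading appears when the layers are consensus scores pooled from several classified maps, because conflicting labels then mimic mixture. Our percentages, though, were traced directly and confirmed on the ground. If the biggest share in a square is 35 percent, that square really contains several kinds of cover. The ordinary reading stands, and I can get on with it.

I'll fit the occupancy model using the five nightly checks to estimate detection, with rainfall as a possible detection covariate. Since the shares add up to about 100, I'll omit paving as the reference. I'll compare a model with linear cover terms against one with quadratic terms and one with a cover diversity index, using AICc. Then I'll check goodness of fit and look for spatial pattern in the residuals.

If mixture is still supported, I'll tell the council that hedgehogs are more likely to occupy neighbourhoods with varied cover, and include predicted occupancy with confidence intervals.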